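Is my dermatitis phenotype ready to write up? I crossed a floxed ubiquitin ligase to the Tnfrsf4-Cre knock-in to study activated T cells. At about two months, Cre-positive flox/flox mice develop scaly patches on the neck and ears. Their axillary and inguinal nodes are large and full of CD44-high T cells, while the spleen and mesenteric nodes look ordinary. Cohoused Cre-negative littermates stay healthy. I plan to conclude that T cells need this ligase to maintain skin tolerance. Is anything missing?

You still need to show that the disease starts in T cells. This knock-in also recombines extensively in healthy epidermis and hair follicles, so treat your mice as knockouts in both T cells and keratinocytes. Damaged skin can activate perfectly normal T cells, and littermates cannot separate those explanations. Enlargement confined to skin-draining nodes makes me suspect the epidermis. Step 4 below matters most.

1. Breed with one Cre copy inherited from the mother, because the male germline often recombines. Include a Rosa26 Cre reporter.
2. Look for the reporter in skin sections from healthy Cre-positive mice. OX40 staining will not do, since recombined skin can be negative.
3. Measure deletion of the ligase in sorted keratinocytes and T cells. Alleles differ in sensitivity, and the evidence for this problem rests on reporter imaging and one floxed gene.
4. Transplant mutant marrow into irradiated, congenically marked, Cre-negative hosts. Give control hosts Cre-positive marrow with wild-type ligase alleles. Confirm chimerism after eight to twelve weeks, then watch for lesions.
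5. Use Rag-deficient hosts if surviving host T cells might suppress disease. To exclude other marrow-derived cells, transfer purified T cells, in large numbers to limit lymphopenia-driven activation.
6. Put wild-type marrow into mutant and control hosts to test the skin's contribution.

Disease that follows donor genotype supports your interpretation, whereas disease that follows host genotype points to skin. If lesions persist when you cross the mutants onto a Rag-deficient background, even with a later onset, T cells are not required.

While breeding, expect a substantial deleted band in ear or tail DNA from your mutants, alongside a floxed band from dermis and cartilage. Keratinocytes can account for it, so check sorted B cells and Cre-negative littermates before discarding anything as germline-deleted.

You can return to intact mice if your allele proves unrecombined in keratinocytes, or if losing it there demonstrably leaves your readout unchanged.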